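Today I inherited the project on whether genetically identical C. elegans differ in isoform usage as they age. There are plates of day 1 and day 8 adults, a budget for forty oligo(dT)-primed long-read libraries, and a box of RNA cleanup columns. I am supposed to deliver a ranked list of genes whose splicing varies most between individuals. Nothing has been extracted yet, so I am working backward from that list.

My ranking needs whole transcripts, because uneven breakage would produce 3′ bias that resembles isoform variation. That rules out the familiar warm proteinase K and detergent lysis, even for softening. It can fragment RNA while yield looks normal, and columns cannot repair that. I will put each intact worm into RLT with 1% beta-mercaptoethanol, bead-mill immediately, and then purify, which should recover about as much RNA. Integrity is less well established for individuals, so I will check pilot pools of both ages by electrophoresis and inspect each library's gene-body coverage before ranking anything.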